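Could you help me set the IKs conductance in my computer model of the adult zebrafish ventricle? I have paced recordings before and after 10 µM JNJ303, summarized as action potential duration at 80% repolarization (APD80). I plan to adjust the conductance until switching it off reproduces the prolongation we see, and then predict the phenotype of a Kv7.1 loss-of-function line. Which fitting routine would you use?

Hold off on fitting, because that target would probably inflate both the conductance and your predicted phenotype. At 10 µM, JNJ303 hardly inhibits zebrafish Kv7.1/KCNE1, so it cannot stand in for switching IKs off. Its actual target is unknown.

1. Reopen the traces and measure APD25, the duration at 25% repolarization. Compare each heart's APD80 − APD25 with baseline and time-matched controls. Losing IKs should widen this interval and lower APD25/APD80. Expect JNJ303 to add its delay early instead.

2. Collect new recordings with 100 µM chromanol 293B, which does inhibit the zebrafish channel.

3. Test each drug after 30 minutes in 10 µM E4031, maintaining this IKr block and starting from a stable baseline. Only a response that grows supports IKs.

4. Measure fractional block in oocytes expressing zebrafish Kv7.1 with and without KCNE1, since native channels may largely lack that subunit.

Fit only responses that pass these checks, and simulate the measured fraction of block. The supporting evidence is sparse, so carry a range of conductances forward and validate separately for embryos or adrenergic stimulation.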